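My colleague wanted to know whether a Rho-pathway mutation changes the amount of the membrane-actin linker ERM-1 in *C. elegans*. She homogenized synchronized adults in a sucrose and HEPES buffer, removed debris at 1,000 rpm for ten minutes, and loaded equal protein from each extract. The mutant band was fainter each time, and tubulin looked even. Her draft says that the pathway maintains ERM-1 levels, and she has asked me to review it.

The blots support a narrower claim, which is that less ERM-1 remains in the mutant supernatant. With no detergent present, her debris spin was a fractionation. Plasma membrane and its bound proteins can sediment even at that speed, and a difference between genotypes can be enough to imitate a twofold loss. Even tubulin and consistent repeats cannot exclude this.

The essential addition is an uncleared total. She should boil about 100 adults of each genotype in 60 µl of SDS-containing lysis and sample buffer and load about 25 worms' worth per lane.

She should also repeat her homogenization, saving input and recording the g-force. Each pellet should be resuspended to match its supernatant's volume, and both boiled in sample buffer and loaded by equal volume. Their signals should sum to roughly the input, and P/(P + S) gives the pelleted share. How large it is for ERM-1 must come from her own independent preparations.

Her sentence stands if the total is lower. If the total holds while the pelleted share rises, she should report redistribution and follow it with imaging.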